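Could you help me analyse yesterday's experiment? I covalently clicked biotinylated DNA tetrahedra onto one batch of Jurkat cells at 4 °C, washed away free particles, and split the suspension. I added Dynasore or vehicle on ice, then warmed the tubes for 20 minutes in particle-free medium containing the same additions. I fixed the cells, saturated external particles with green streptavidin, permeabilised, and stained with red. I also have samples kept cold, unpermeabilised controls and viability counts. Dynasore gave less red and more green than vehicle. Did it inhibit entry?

Yes, that is the natural reading, provided your routine controls pass. Reduced uptake becomes ambiguous when cells receive an inhibitor before particles attach, because pretreatment can lower binding even through synthetic anchors. Your particles were attached to a single batch before any drug was present, and the free ones were removed. Both arms therefore began with the same load, and you can use the ordinary comparison.

1. Check that viability is similar in both arms, and analyse intact single cells. A dose that harms cells can suppress uptake nonspecifically.

2. Inspect the unpermeabilised controls. They should have almost no red signal, which shows that the green stain saturated the external biotin.

3. Subtract background from each channel. For red, use the samples kept cold as the baseline, since they should have internalised very little.

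4. Calculate percent inhibition as 100 × (1 − Dynasore red/vehicle red), using the corrected signal per cell. No adjustment for initial binding is needed.

5. Compare green with green across the two arms. More green with Dynasore is what you would expect when a fixed starting load leaves the surface more slowly. Do not add green to red, because the dyes have different intensity scales.

6. Repeat with independent cultures, calculate inhibition within each experiment, and report the mean with its uncertainty. Count each experiment as one replicate, however many cells it contains.

If the effect repeats, report that Dynasore reduced internalisation of prebound tetrahedra over 20 minutes. This is consistent with dynamin-dependent entry. Dynasore has off-target effects, so a firm claim about dynamin itself would need the usual independent support, such as a genetic perturbation.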